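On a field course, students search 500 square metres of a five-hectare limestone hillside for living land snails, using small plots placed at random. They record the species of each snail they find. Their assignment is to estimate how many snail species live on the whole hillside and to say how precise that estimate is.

Small samples miss many rare species, so precision depends on the fraction searched.

**How is richness estimated?** For s species among n snails with logseries abundances, solve s = α ln(1 + n/α). Here N = 100n and S = α ln(1 + N/α).

**Does Fisher's variance, α ln 2, apply?** No. It ignores that only 1% was searched. The true standard error is about three to five times greater.

**What replaces it?** Take U = S − s, x = n/(n + α) and X = N/(N + α). Then Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x). Quote S ± 1.96√Var(S), valid only if the model holds.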